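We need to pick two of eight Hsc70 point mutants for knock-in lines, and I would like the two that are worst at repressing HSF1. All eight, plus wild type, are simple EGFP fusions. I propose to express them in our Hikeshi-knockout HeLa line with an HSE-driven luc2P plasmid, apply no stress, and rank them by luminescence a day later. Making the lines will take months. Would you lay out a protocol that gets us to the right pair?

Add a nuclear localization signal (NLS) to all nine constructs before ranking anything. Hikeshi is the carrier that imports Hsc70, and the chaperone needs nuclear access to suppress your reporter. The knockout starts at about three to four times the normal signal, and wild-type EGFP-Hsc70 lifts it further. With an NLS, it produces a strong, dose-dependent fall. Your present design would therefore score mutants against a reference that does not repress.

The untargeted protein may stabilize luciferase or boost HSF1-driven transcription. Firefly luciferase is an HSP70 client, so your ranking also needs an RNA readout.

1. Seed 10,000 cells in 100 μl per well of a 96-well plate and grow them for 24 hours.

2. Transfect 110 ng of DNA per well, of which 37 ng is reporter. Use several doses of each NLS construct, making up the balance with control vector.

3. Include EGFP alone as the baseline, and titrate untargeted and export-tagged wild type as compartment controls. Add wells with restored Hikeshi, which lowers the signal and gives an independent rescue.

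4. The next day, image EGFP before lysis. A mutant that is scarce or absent from the nucleus cannot fairly be scored as a poor repressor.

5. Read luminescence and divide each value by the EGFP baseline. Compare each mutant with NLS wild type at similar nuclear fluorescence, across independent transfections.

6. In parallel cultures, quantify HSPA1A and DNAJB1 by qPCR. Confirm that NLS wild type reduces them, then see which mutants fail to.

7. Where light and RNA disagree, express luc2P constitutively with and without that mutant. One day after transfection, apply 25 μg/ml cycloheximide for two hours at 37°C. Treated light divided by untreated light gives the fraction of enzyme activity retained.

Commit the knock-ins to the two mutants that accumulate properly in the nucleus yet do least to lower both luminescence and endogenous transcripts.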